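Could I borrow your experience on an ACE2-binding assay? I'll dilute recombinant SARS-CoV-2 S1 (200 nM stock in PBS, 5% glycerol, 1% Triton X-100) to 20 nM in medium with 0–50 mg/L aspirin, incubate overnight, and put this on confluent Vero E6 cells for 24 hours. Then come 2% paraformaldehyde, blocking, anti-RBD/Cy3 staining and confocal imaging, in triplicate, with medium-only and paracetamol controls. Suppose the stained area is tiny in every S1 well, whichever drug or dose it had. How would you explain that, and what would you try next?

Let's work out what reaches the cells. Going from 200 to 20 nM is only a tenfold dilution, so we also deliver 0.5% glycerol and 0.1% Triton X-100. The glycerol is tolerable, but that Triton concentration is roughly seven times its critical micelle concentration and is routinely used to permeabilize cells in minutes. We are applying it to living cells for 24 hours, and serum is unlikely to bind enough to save them.

Could S1 itself be toxic, or be internalized and degraded? At 20 nM we wouldn't expect it to destroy a Vero monolayer. Uptake could reduce surface staining over a day, but that requires cells that survive the detergent.

So we would most likely be seeing tiny stained areas because the cells have lysed and largely washed away. Every S1 well gets the same Triton, including the zero-aspirin and paracetamol wells, so the result says nothing about drug effects on binding. Our medium-only wells would look healthy because they lack detergent.

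Next, we should compare medium with tenfold-diluted stock buffer without S1, using brightfield and a membrane-impermeant viability dye. Damage should be obvious within an hour. Then we switch to detergent-free S1, or use detergent-removal resin and recheck the protein concentration, since Triton dialyzes poorly. Once we see binding on an intact monolayer, ideally after about an hour at 4°C and reduced by an ACE2-blocking antibody, we can repeat the aspirin series with matched vehicle and normalize the signal to cell number.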